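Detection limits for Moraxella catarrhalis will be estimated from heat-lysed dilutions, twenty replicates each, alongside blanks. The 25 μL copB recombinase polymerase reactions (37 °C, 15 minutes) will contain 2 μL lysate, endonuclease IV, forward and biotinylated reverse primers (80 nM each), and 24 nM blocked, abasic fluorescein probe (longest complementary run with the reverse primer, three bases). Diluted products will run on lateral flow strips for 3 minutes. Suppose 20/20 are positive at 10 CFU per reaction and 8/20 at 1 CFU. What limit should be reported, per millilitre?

The detection limit will be reported as 5 × 10^3 CFU/mL of the suspension that was lysed, equivalent to 10 CFU per reaction. Each reaction receives 0.002 mL, so 10 CFU corresponds to 5,000 CFU/mL and 1 CFU to 500 CFU/mL. The conversion uses the 2 μL sample volume, since the rest of the 25 μL reaction and the dilution for the strip add no target.

The limit is defined as the lowest tested concentration giving at least 95% positives. The 10 CFU level meets that criterion with 20/20, while the 1 CFU level, at 40%, does not. Partial detection there is expected, because an average of one CFU per aliquot leaves about 37% of aliquots with none, and some single targets will fail to amplify. The exact 95% point probably lies between the two levels, but the reported value will be the one actually tested.

A test line requires fluorescein and biotin in the same complex, so pairing between the probe and reverse primer could in principle mimic a product. Their longest complementary run is only three bases, however, which is far too short to hold together at 37 °C at nanomolar concentrations or to survive passage along the strip. The probe also cannot be extended until endonuclease IV removes its blocked end, and that requires a stable duplex around the abasic site. A three-base match cannot provide one. Such a dimer would also form regardless of target and appear in the blanks already included, so no redesign or additional control is needed.

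Strips will be scored at 3 minutes, with a visible control line required for a valid result. With the blanks negative, test lines will be counted as copB detection, and the result will be stated as 5 × 10^3 CFU/mL (20/20 positive), with 8/20 detected at 5 × 10^2 CFU/mL.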